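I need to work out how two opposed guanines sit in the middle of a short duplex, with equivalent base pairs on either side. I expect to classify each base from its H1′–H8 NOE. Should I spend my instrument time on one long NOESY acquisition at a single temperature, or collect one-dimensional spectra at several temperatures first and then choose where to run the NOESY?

I'll take the second route. Such mismatches can give broad peaks at pH 5.4, probably from a Hoogsteen pair swapping its syn and anti roles, so one faint NOE could fool me. Staying well below melting, I'll run a short-mixing NOESY where H8 is sharpest. An NOE clearly exceeding those of Watson–Crick guanines means a syn population. Visible iminos alone won't earn hydrogen bonds. If broadening persists, I'll try one N1-methylguanosine and seek a downfield C8 shift. Since methylation could force syn, I'll accept that result only if the remaining iminos barely move.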